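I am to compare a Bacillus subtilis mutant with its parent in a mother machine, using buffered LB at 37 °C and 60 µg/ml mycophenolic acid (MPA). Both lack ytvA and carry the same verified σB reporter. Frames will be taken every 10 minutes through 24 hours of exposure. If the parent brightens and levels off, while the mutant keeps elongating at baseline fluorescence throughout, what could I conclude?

A negative result from a possibly impaired strain makes me wonder about lateness passing for failure. That confusion requires observation to stop before a slow responder could show itself. It happens when MPA is scored within the hour that suits CCCP's transient response, half-maximal at about 20 minutes. MPA needs about 190 minutes to get halfway, and then stays high.

But my film lasts 24 hours, about three times the generous estimate for the parent's plateau. There is no early cutoff. I will average four to six plateau frames, subtract baselines and compare the strains as usual. A flat trace would mean that the mutant fails to induce the reporter under these conditions.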